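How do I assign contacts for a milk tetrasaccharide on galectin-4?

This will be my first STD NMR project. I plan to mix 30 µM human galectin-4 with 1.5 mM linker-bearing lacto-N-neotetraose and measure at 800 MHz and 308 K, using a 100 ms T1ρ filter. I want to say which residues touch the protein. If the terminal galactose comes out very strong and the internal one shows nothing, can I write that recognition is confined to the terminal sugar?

An STD spectrum is what remains when you subtract a spectrum recorded with protein saturation from one recorded without it. A proton has to be visible for that subtraction to tell you anything. With your protein, ligand and settings, the internal galactose broadens so badly that it gives no STD, despite the 50-fold excess. Exchange between free and bound ligand is the likely cause. Its STD is unmeasurable, so you cannot write that sentence.

Your software won't warn you. It will hand 100% to the best surviving proton and produce a perfectly believable map. Here is what to do before accepting one.

1. Run a 1D proton spectrum of the tetrasaccharide alone, in your STD buffer at 308 K and 800 MHz.

2. Run another under the same conditions with 30 µM galectin-4 and 1.5 mM ligand. Turn the T1ρ filter off for both, as it suppresses the broad signals you are looking for.

3. Overlay them and go through your assignments, noting every signal that becomes markedly broader or vanishes only when protein is present. This is the step that decides how you can use the STD data.

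4. Set aside signals that were broad to begin with, such as those of the glucose next to the linker. Their width says nothing about binding, so call them undetermined.

5. If you see the selective broadening, stop trusting the percentage map as a whole. Blanking one residue does not rescue it.

6. A workable replacement is a drawing with two kinds of mark. Use one for selectively broadened protons, meaning probably involved, and another for protons with clear STD.

Don't rank the two galactoses from that drawing, because a minor complex could account for the broadening. Show the overlay next to it, and write that STD and broadening together suggest that both galactoses participate.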